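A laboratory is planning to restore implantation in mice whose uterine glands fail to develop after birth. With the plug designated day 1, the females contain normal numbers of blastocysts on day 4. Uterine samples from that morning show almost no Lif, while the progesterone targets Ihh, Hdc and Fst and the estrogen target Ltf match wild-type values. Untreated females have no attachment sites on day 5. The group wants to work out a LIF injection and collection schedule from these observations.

An attachment site forms only when a competent blastocyst, a progesterone-primed uterus and a LIF signal are present together. The schedule follows from finding when each condition is met.

First, consider normal pregnancy. Progesterone has primed the uterus by day 4, when blastocysts are in the lumen. A rise in estrogen that morning induces LIF in the glands, and attachment begins that night. Nearby vessels become leaky, so intravenous blue dye marks the sites on day 5.

Second, remove the glands. This removes the source of the pulse. Injected LIF can replace it, but the protein is cleared quickly and must arrive when the tissue is ready.

Third, establish when that is. If a mutant also responds weakly to progesterone, priming can finish late. Its day 4 uterus shows low Ihh, Hdc and Fst and high Ltf, and an injection then can give a misleading failure. In such an animal, dosing should wait until the markers approach those of receptive controls.

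Fourth, apply this to the samples in hand. All four markers match wild type on day 4, so there is no lag to allow for. Blastocysts are present as well. Two of the three conditions are met on the normal day, and the standard schedule is the right one.

Fifth, supply the remaining condition. Inject LIF intraperitoneally on the morning of day 4, using a dose validated for the preparation, or 50 µg as a starting point. Give other mutants vehicle at the same time so that any attachment can be attributed to the protein.

Sixth, read the outcome on day 5. Give blue dye, collect both groups along with wild-type females, and count the bands. Confirm attachment by COX2 staining around the embryos.

Finally, assess decidualization in additional animals on day 6, using Bmp2 and Wnt4. Rescued mutants and controls should have attached on the same night, so they can be compared on the same day of pregnancy.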